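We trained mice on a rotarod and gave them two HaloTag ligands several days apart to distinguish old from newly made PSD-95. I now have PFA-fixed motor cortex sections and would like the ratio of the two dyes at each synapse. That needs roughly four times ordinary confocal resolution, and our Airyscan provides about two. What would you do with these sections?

I would get the remaining factor by expanding them unsoftened. Borrowing the usual hot SDS or protease treatment could detach labeled protein from the gel and lower the very intensities your ratio depends on.

Give the sections an hour in 0.033 mg/ml acryloyl-X in PBS. Next, shake them for half an hour on ice in PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Gel them at 37°C for an hour, trim, and put them through three 1-hour changes of pure water.

Resist substituting PBS for those washes. With this light anchoring and low acrylate content, intact tissue settles at around double its width in water, and salt would leave you short.

Not every lab gets undamaged tissue in water, for reasons that remain unclear. Pilot one section, looking for tears and comparing distances and background-corrected total fluorescence before and after. Then register your channels and calibrate both dyes against standards before taking ratios.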